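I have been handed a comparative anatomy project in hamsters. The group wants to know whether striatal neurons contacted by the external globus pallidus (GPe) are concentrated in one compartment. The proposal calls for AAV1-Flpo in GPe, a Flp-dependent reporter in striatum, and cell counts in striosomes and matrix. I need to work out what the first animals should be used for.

My instinct is that the heavy striatal projection to GPe will swamp everything with retrograde label. That instinct fails in male rats, where 7 × 10^12 vg/mL gives nearly pure matrix labeling, like the GPe boutons, while FluoroGold labels both compartments evenly. I can't assume that for hamsters, especially as labs report differing outcomes.

So the first animals go to validating our lot and titer. I need an anterograde bouton map, plus separate hamsters given 5% FluoroGold at the Flpo coordinates four or more days before perfusion. If those two maps look alike, counting can't help me and I'll drop the design.

If they differ, I'll inject Flpo, add the reporter after a week, and allow three more weeks. I'll count matched areas of mu-opioid receptor-rich striosomes and neighboring matrix. Flpo-free controls will also get a constitutive reporter of another color in the same capsid.

Selective backward uptake could survive all these checks, so my term will be "putative recipients." I'll continue only if the cells side with the boutons and the controls show no leak or regional bias.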